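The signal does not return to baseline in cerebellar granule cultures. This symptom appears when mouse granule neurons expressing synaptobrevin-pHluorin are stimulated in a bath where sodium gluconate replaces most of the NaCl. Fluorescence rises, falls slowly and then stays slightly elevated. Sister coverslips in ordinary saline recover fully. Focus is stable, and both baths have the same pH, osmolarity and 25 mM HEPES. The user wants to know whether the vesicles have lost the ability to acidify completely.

Most people first apply acid, find that the residual signal is internal, and conclude that full acidification needs chloride. That test establishes location alone. In low chloride, the final pH of glutamatergic vesicles becomes sensitive to buffer captured during endocytosis, so a HEPES concentration that is harmless in the control can leave a plateau in gluconate.

The decisive check is to prepare chloride, gluconate and methanesulfonate baths with both 5 and 25 mM HEPES. Introduce each shortly before recording, and score boutons labelled by a luminal VGAT antibody separately. Scale traces between baseline and stimulus end, then fit an exponential whose plateau can vary. For the acidification rate, quench with pH 5.25 MES saline directly after stimulation and fit the protected decay at about 5 Hz. An unstimulated quench provides background and exchange time.

If low HEPES or methanesulfonate restores recovery but acidification stays slow, report a chloride effect on speed and a buffer-dependent plateau. If nothing restores it, investigate retrieval, free calcium and a real chloride requirement. Evidence is limited to hippocampal cultures, so let these controls settle it for granule cells.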